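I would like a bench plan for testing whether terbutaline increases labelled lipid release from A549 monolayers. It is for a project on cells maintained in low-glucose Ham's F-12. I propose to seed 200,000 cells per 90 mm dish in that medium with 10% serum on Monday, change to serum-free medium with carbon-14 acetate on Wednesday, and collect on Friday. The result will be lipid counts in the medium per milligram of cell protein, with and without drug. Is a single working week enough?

Yes, your Friday harvest, on day 4, is suitable. Harvest age costs you signal when A549 monolayers in low-glucose DMEM are taken well before or after their secretion peak, around day 7. In that medium, waiting from day 4 to day 7 gains roughly 40%. Your cells will be in Ham's F-12, where labelled lipid output slips slightly over those same days, so waiting would gain you nothing. DMEM does give more output overall, but your question concerns cells in F-12.

1. On Monday, seed replicate drug and vehicle dishes from one suspension, as you propose. Set up a small well for each condition at an equivalent density, to be kept free of radioactivity.
2. On Wednesday, wash off the serum and add serum-free F-12 with carbon-14 acetate at 0.5 µCi/mL. This change also serves as the feed. Use equal volumes throughout, and incubate some labelling medium without cells as a blank.
3. Add terbutaline or vehicle for your chosen exposure, timed to finish at collection. Give the small wells the same treatments and serum withdrawal.
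4. On Friday, 48 hours after adding the label, take off the medium and clear it of cells with a gentle spin. Extract its lipids, so that leftover acetate is excluded, and count the extract.
5. Lyse each monolayer and measure its protein. Subtract the blank from the lipid counts, scale to the full volume of medium, and divide by milligrams of protein.
6. Stain the small wells with annexin V and propidium iodide. This is routine in a release assay, because membrane lipid from dying cells can add to the counts.
7. Divide the mean for terbutaline by the mean for vehicle, and repeat with independent platings.

Keep your Monday-to-Friday design and book the counter for Friday afternoon.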